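A PTEN blot is meant to tell you what fraction of that enzyme is oxidised, by comparing two antibody-stained bands. After certain treatments, though, a common antibody hardly detects the oxidised protein, probably because its recognition site is hidden. The calculated fraction comes out too small.

Now consider ovaries from hybrid fruit flies. The standard germ cell antibody binds a marker protein from just one parent species. Early cells may show only the other parent's version, so occupied tissue looks vacant. In both cases, a total depends on a detector that favours one form.

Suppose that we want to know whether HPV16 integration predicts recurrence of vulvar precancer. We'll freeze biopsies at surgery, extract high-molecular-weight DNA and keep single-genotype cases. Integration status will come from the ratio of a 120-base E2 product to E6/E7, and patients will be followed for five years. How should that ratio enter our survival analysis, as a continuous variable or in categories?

Before choosing, notice that we also have one detector for many forms. Our E2 product is the antibody, and a break outside it is the protein that goes unstained. Such patients would be analysed as episomal under either model, which could weaken a real association. We know that these misses occur in the cervix, and should suspect them here.

Swapping to another short site won't suffice, because each amplicon reports only its own interruption. So we lay five amplicons of 1–2 kb end to end from E1 through L1, late genes included, and size the reference to match. We take each patient's lowest ratio, establish a cutoff with intact controls, and verify some vulvar calls by junction sequencing. Then we enter integration as present when any tile has dropped.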